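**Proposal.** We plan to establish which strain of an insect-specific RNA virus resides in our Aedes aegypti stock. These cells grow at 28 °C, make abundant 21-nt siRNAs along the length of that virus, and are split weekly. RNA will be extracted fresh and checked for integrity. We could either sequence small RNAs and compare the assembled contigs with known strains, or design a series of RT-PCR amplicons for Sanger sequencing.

**Review.** Degradation is the usual objection to small RNA work, but fresh, checked extracts answer it. A subtler issue is that the first option sees a virus only through its host's response, and indirect methods go blind where that response is lacking. Some mosquito stocks carry densovirus without yielding viral small RNAs, and can be wrongly passed as clean.

For that to happen here, these cells would have to leave this virus unprocessed. The proposal states that this very stock makes abundant siRNAs along its length, which is exactly when small RNA assembly works well.

I support the first option, which also avoids designing primers for an uncertain strain. Remove host reads, assemble the remainder, and align the contigs to the reference strains to make the assignment.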